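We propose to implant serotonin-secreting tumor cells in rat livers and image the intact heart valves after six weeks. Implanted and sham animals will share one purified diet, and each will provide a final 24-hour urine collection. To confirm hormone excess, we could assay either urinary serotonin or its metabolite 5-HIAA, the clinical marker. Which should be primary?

Dietary interference need not concern us, since both groups eat the same food.

The options differ in that one requires the animal to do something further before any signal appears. Whenever a test adds such a demand, real positives can fail it. Spinally injured rats that could hold on to a rotating rod often don't try, and scoring them zero understates their ability.

Here the added demand is oxidation of the surplus serotonin. If rats dispose of it otherwise, you could abandon a working model. In tumor-bearing mice, 5-HIAA can stay near sham levels while the right heart valves enlarge, possibly because of glucuronidation. Findings vary between laboratories, and for rats this is only a suspicion.

I favor serotonin, subject to a pilot of both analytes. Freeze the urine promptly, quantify unconjugated serotonin, and compare ln(serotonin/creatinine) with concurrent shams. Keep it as primary if it separates the groups and tracks valve volume, even if 5-HIAA is flat.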